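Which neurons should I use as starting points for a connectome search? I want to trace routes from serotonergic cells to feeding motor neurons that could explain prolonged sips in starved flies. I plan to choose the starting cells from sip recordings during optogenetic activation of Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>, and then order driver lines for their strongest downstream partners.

Most people would start with the serotonergic neurons of the ventral nerve cord and trace upward. That could omit the responsible cells, because this flip-out also labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons in the brain. The longer sips come from activating that whole set. The SEL cells resemble sugar-responsive neurons in position, though their contribution is untested.

Image your effector in several brains and cords to identify the labeled cells. Then seed the search with cord, SEL and PLP neurons, and keep partners of all three on your order list.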